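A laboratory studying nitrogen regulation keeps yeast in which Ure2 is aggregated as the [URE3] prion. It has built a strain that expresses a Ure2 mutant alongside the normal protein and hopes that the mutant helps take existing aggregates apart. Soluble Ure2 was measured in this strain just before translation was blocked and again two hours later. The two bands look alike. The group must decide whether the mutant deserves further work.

Equal bands do not rule out disassembly. Aggregates can keep capturing monomer after synthesis stops, so an unchanged pool may mean that extra release has canceled a fall.

First run a wild-type pilot with the same prion variant to see whether soluble Ure2 declines and how quickly. Check that the assay separates monomer from polymer. Then grow at least five cultures of each genotype, matched for total Ure2 expression. Sample each, split it between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride to inhibit Hsp104, and sample again. Measure soluble and total protein, and calculate R = soluble after / soluble before.

Compare the mutant's R with the wild-type R, rather than with 1. Infer enhanced resolubilization only if it is significantly higher and guanidine significantly lowers it, restoring the decline. That reversal argues against a mutant that merely fails to join aggregates. Wild type with guanidine shows the inhibitor's general effect.

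Support for this approach comes from one Sup35 mutant and a kinetic model, so Ure2 needs its own baseline and disaggregase control.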